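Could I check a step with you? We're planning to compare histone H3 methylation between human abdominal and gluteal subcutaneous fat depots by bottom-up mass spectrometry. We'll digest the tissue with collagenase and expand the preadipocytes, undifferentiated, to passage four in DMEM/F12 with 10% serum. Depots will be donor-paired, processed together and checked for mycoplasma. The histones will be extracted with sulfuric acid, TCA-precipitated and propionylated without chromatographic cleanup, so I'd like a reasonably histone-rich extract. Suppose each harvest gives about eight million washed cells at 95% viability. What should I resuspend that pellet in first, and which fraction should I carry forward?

The choice depends partly on how much histone you have relative to everything else. Eight million diploid cells contain about 50 µg of DNA and a similar mass of histone, within perhaps 2 mg of total protein. Putting whole cells straight into acid would save handling, but it would also extract ribosomal and other basic proteins, which you have no chromatography to remove. Even if isolating nuclei cost you half the material, you would keep around 25 µg, enough for propionylation and several injections.

The adipose origin might suggest a need for delipidation, but the floating adipocytes are discarded after collagenase digestion, and undifferentiated cells at passage four are essentially fibroblast-like, with little stored fat. Their nuclei should pellet normally. Serum protein is also a minor concern, because the cells are already washed and most of what remains will leave with the cytosol. With only 5% dead cells, degraded chromatin is unlikely to distort bulk H3 methylation, especially in paired samples handled together.

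I would therefore resuspend the pellet in about 1 mL of ice-cold hypotonic lysis buffer and carry forward the nuclei. A suitable recipe is 10 mM Tris-HCl at pH 8.0, 1 mM KCl, 1.5 mM MgCl₂ and 1 mM DTT, with fresh protease inhibitors. That is dozens of pellet volumes, so residual saline will not prevent swelling, and it introduces no detergent to follow your peptides into the instrument. Rotate for 30 minutes at 4°C, spin at 10,000 g for ten minutes, and discard the supernatant.

Disperse the nuclear pellet thoroughly in 400 µL of cold 0.2 M sulfuric acid, rotate for two to four hours in the cold, and clear at 16,000 g for ten minutes. At this second spin you keep the supernatant, because the histones are now dissolved, and take it into your TCA precipitation. I see very little reason to doubt that this standard route will give you a sufficiently rich extract.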